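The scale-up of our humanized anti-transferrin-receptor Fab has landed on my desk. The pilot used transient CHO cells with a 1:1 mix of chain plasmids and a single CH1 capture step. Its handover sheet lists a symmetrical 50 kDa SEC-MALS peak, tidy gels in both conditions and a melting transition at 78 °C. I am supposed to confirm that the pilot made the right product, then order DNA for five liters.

Which of these results actually requires a light chain? I can't find one. The resin recognizes the heavy-chain fragment, Fd, and a disulfide-bonded Fd pair would have much the same size, bands and stability. Normally BiP retains lone Fd, yet certain humanized sequences pair up and are exported even with light chain around. Inspecting CDR3 length or charge won't clear ours.

So the DNA order waits for non-reduced intact LC-MS of the pilot. I'll calculate all three pairings (Fd–light, Fd–Fd and light–light), allow for modifications and remove 2 Da for every disulfide.

Alongside that, I'll put a heavy-chain-only culture through the same purification. Lots of clean dimer would flag a susceptible sequence and give me a standard, without saying how much is in the pilot. For that I need the calibrated molar Fd:light ratio, R, after reduction and separation. A mixture of only Fab and Fd dimer has a dimer fraction of (R−1)/(R+1).

If there is dimer, I'll raise the light-chain plasmid at small scale and retest mass and binding before committing five liters.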